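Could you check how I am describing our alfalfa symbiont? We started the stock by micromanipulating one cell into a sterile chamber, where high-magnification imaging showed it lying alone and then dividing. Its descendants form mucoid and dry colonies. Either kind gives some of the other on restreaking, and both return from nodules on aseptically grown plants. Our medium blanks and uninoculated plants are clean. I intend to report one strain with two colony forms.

Go ahead and report one dimorphic strain. Recurring colony types are misleading when the founding colony could have grown from two organisms stuck together, since these can survive both streaking and nodule passage as a pair. That possibility calls for vigorous dispersal in deoxycholate. Your stock, however, descends from one cell that you watched dividing alone, so there was no attached partner and dispersal is unnecessary. State how the stock was founded, photograph both forms, record how often each yields the other, and continue with your usual identification.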